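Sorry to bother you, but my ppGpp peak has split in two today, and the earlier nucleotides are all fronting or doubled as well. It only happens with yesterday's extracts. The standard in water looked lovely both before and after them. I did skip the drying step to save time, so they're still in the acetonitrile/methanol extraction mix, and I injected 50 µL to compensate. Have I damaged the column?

Your column is almost certainly fine, since the standard looked good afterwards. This is the classic result of injecting a large volume of strong solvent. Assuming you're running reversed phase or ion pair, 50 µL of acetonitrile/methanol carries part of each nucleotide down the column before it mixes with the mobile phase, so the peaks front or split.

Dry the remaining extracts in a vacuum concentrator without heat, or under nitrogen, and redissolve them in cold starting mobile phase or water. Spin for 10 minutes at full speed at 4 °C and inject your usual volume, typically 10 to 20 µL. Redissolving in a smaller volume will give you the extra signal you wanted. If the extraction mix contains acid, neutralize it with ammonium bicarbonate before drying, because ppGpp degrades in acid, especially when warm.

For a quick confirmation, inject 5 µL of one extract as it is, which should give much better shapes. If ppGpp is too small to see that way, make up your standard in extraction mix and inject 50 µL, and you should reproduce the split.

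When there's no time to dry, you can dilute the extract five to tenfold with aqueous starting buffer, provided you have signal to spare. Evaporating off most of the organic solvent and topping up to a known volume is a better shortcut for weak samples.

If a properly dried extract still splits, spike it with standard and run it neat and diluted fivefold. A shape that improves on dilution points to salt or matrix overload, so inject less or add a weak anion exchange cleanup. Also check that the sample pH is close to that of your mobile phase.

I wouldn't quantify from the split peaks. Keep the extracts at -80 °C until you can rerun them, and dry an aliquot of standard alongside to check recovery.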